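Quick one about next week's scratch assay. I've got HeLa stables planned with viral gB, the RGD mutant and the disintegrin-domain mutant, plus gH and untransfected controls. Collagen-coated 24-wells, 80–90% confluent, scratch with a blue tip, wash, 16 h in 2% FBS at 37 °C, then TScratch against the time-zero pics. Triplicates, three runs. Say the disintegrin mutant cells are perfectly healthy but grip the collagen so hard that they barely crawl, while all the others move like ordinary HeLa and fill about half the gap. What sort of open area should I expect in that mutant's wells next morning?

The thing to check is whether anything besides crawling could fill that gap, and whether it would cancel between your lines. Division is the obvious candidate, since 2% FBS slows HeLa without stopping them, and the constructs could affect growth differently. But HeLa take roughly a day to double even in full serum, and most daughters will be born well behind the edge, where an 80–90% monolayer still has room. A blue tip leaves a gap of very roughly a millimetre, so matching the controls would mean advancing each edge about 250 µm. Division and spreading in cells that barely move might add a row or so, perhaps 20–50 µm per side. That would trim the gap without hiding the defect.

The scratch itself might also differ. Tightly attached cells could leave a narrower wound or a few islands, while ordinary HeLa peel away more readily. Normalising to time zero doesn't entirely cancel that, because the same advance closes a larger fraction of a narrow wound. Still, the mutant's scratch would have to be several times narrower to approach half closure, which is unlikely with the same tip and would be obvious in your first pictures. Because the cells are healthy and firmly attached, I wouldn't expect the wash or the overnight incubation to widen it either.

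So expect the disintegrin mutant's wounds to look much as they did at time zero, with roughly 90% or more of the original gap still open, against about 50% for normal gB, the RGD mutant, gH and untransfected cells. TScratch reports open area as a percentage of the whole image, so divide each 16-hour value by its own starting value. A field that began 40% open should read roughly 36–40% for the mutant and about 20% for the others.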